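Poor promoter signal from formaldehyde-fixed nuclei is easily blamed on ruined samples. Yet when accessible DNA is mapped by enzymatic tagging, part of the loss comes from using the temperature chosen for unfixed nuclei. A hotter reaction improves the fixed samples, possibly because crosslinks protect them, while making unfixed ones worse.

Yeast engineered to depend on a plant enzyme invites a similar mistake. Growth on a herbicide suggests a resistant enzyme, but acidity strengthens some herbicides and weakens others, probably partly through uptake. In both assays, a setting applied to everything makes whatever it suits least look inherently poor.

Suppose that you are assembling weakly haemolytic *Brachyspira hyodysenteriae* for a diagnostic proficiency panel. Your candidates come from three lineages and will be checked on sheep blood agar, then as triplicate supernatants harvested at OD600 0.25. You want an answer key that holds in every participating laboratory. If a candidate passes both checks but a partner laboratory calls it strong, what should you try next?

Look first at the one harvest point imposed on all three lineages. Like the tagging temperature or the acidity of the yeast medium, it may show some candidates at their best and others far from it. Your key could then say "weak" for a strong isolate and penalise a correct answer. The comparison doesn't tell you which way to move the harvest, which has to come from knowledge of this organism.

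Some *B. hyodysenteriae* isolates are weak on agar and at OD600 0.25 but fully haemolytic near 0.55. Nobody knows why, and further early replicates won't expose them. We recommend harvesting independent cultures at both densities, within about 0.05, with a strong reference and a known weak control matched to each. Start with the disputed isolate and any outside the usual weak lineage. Keep a candidate as a weak panel member only if it remains clearly below the reference both times. If it catches up, list it as strong and density dependent.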